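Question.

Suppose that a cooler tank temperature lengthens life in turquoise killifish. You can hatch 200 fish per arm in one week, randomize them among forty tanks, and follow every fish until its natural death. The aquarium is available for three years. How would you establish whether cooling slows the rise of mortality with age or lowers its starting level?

Model answer.

Missing late deaths are no concern, because every fish is followed to the end. However, all the information comes from one run, and uncertainty calculated inside a run omits whatever would change in the next. Similarly, the neural network layer that best matches a brain region can be stable across listeners, yet change with the scoring method.

Here the hatch is held fixed. Even resampling tanks could therefore give intervals that are too narrow, and a false label in either direction.

In mice, a highly significant split between Gompertz slope and baseline can change sharply in another cohort while the hazard ratio holds. Whether killifish behave likewise needs testing. I would raise a second, independent hatch with its own controls, and fit each from the start of cooling. I would classify the effect only if both hatches gave slope and baseline changes of similar direction and size. Otherwise, I would report longer survival alone.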